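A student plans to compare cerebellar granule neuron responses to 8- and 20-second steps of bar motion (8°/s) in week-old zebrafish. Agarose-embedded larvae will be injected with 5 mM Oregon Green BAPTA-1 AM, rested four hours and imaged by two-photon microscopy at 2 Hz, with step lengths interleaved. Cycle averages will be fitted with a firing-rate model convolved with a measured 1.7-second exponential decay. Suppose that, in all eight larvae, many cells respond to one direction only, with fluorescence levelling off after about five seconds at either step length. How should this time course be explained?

I'll start with what the calcium signal would do if a cell simply jumped to a new firing rate and held it. With a 1.7-second decay, fluorescence would approach its plateau exponentially, reaching about 70% at two seconds and 95% at five, however long the step lasted. That matches the observation. A cell tracking accumulated bar displacement would instead keep climbing, ending substantially higher after 20 seconds than after eight.

Could dye saturation be hiding such a climb? OGB-1 has a high calcium affinity, so strong firing can compress its response, and a linear model would then underestimate the rate. To change my reading, though, the dye would have to be close to its ceiling within five seconds in many cells across all eight larvae. Cells with different ramp slopes should hit that ceiling at different times, with weak responders continuing to rise. A shared levelling time that agrees with the measured decay would be quite a coincidence. Mild compression could well affect the largest amplitudes, but it is unlikely to create this pattern. The planned data also offer a check, because a hidden ramp should delay the fluorescence fall after the longer step.

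I also wonder whether 2 Hz is fast enough. It gives about ten samples over the rise, which is ample to separate a plateau from a prolonged ramp, although brief onset bursts and subsecond firing dynamics would be poorly resolved.

I would explain the time course as direction-selective firing that rises promptly and stays roughly constant during motion, smoothed by slow calcium and indicator kinetics. The five seconds are about three decay constants and require no slow neural build-up. The student should fit a rectified, velocity-like step convolved with the 1.7-second kernel, and I expect similar amplitudes to describe both durations.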